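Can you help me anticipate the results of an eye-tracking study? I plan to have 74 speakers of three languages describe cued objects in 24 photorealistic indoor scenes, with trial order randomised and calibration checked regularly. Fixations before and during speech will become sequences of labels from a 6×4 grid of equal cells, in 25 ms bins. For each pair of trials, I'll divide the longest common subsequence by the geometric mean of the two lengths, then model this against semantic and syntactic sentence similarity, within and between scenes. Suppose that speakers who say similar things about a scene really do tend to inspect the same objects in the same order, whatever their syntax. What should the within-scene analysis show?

If two speakers inspect the same objects in the same order within one scene, their eyes visit the same screen locations in that order. Their grid sequences will then share a long common subsequence. The measure allows gaps, so extra glances and differences in pace reduce the match without destroying it, and dividing by the geometric mean limits the advantage of longer trials.

The grid does deserve a thought, because cells are not objects. Two people looking at one sofa may land in different cells, while two looking at a cup and a neighbouring kettle may land in the same one. To erase the relationship, though, most of the objects that distinguish descriptions would have to share a cell, or fixations on a single object would have to scatter as widely as fixations on different objects. Neither is likely with 24 cells across a room scene. The boundaries are also identical for everyone viewing that scene and are unrelated to what they say, so awkward splits and merges mostly add noise across your 24 layouts. That will flatten the slope somewhat, but should not remove or reverse it.

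You also have plenty of data, with 74 speakers giving about 2,700 speaker pairs per scene. Those pairs reuse trials, so the uncertainty should reflect the numbers of speakers and scenes. Syntactic similarity may correlate with gaze when considered alone, because similar content often comes in similar constructions, but under your assumption it has little to add once meaning is included.

The within-scene analysis should therefore show a clear positive relationship between semantic similarity and gaze similarity, with considerable scatter among individual pairs. It should hold both within and across languages, provided your semantic measure is comparable across them, and the independent contribution of syntax should be near zero.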